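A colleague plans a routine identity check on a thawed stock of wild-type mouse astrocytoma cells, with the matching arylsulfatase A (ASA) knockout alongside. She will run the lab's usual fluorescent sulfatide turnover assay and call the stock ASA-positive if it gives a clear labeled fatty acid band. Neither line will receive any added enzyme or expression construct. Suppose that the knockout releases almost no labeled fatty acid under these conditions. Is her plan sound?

A hasty call from fatty acid can credit ASA to cells that have none. That danger arises in mouse macrophages and microglia, which release labeled fatty acid even when ASA-deficient. In such cultures, the band alone cannot answer her question.

Here, however, the matching knockout releases almost none, and nothing is being added that would open another route to it. A clear band in the wild-type lane therefore does indicate ASA activity. She can carry out the assay in the ordinary way.

1. She should start with subconfluent 35 mm dishes of both lines and handle them identically.
2. Each dish receives 5 nmol NBD-sulfatide, dissolved in 1.5 µL methanol and then mixed with 1.5 µL FuGENE HD.
3. Loading lasts 6 hours at 37 °C and is followed by a wash and an 18-hour chase in fresh medium.
4. She collects that medium, and also extracts the cells unless she already knows where most products end up in these lines.
5. The medium goes onto a 2 mL C18 column conditioned with 1 mL methanol and 2 × 1 mL water. Four 1 mL washes of 4 mM hydrochloric acid precede elution with 6 mL chloroform/methanol (1:1).
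6. The dried eluate is redissolved in 200 µL of the elution solvent and separated by thin-layer chromatography in chloroform/methanol/acetic acid (190:9:1). Neighboring lanes carry NBD-labeled sulfatide, galactosylceramide and fatty acid.
7. She scans the plate, exciting at 473 nm and detecting at 537 nm, and compares the two lines.

Any galactosylceramide will be visible on the same plate, but her conclusion needs no additional experiment. The knockout lane already supplies the background against which to read the fatty acid. The plan should go ahead unchanged, with a clear fatty acid band above that background scored as ASA-positive.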